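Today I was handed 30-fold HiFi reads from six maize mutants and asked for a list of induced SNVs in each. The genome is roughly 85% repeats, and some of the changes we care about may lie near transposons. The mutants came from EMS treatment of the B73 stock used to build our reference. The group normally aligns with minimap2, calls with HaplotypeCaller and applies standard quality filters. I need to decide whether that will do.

Repeats become a serious worry when a plant carries sequence its reference lacks. Those reads map confidently to related copies inside trusted regions, and Winnowmap2 tends to lower F1 further. For a divergent line, I would simulate reads and filter them by origin to check.

These plants, though, come from the reference stock, and EMS mainly causes point mutations. Essentially every read has a correct home, so that simulation would tell me little. I'll run minimap2 and diploid HaplotypeCaller with our usual filters and prepare the lists.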